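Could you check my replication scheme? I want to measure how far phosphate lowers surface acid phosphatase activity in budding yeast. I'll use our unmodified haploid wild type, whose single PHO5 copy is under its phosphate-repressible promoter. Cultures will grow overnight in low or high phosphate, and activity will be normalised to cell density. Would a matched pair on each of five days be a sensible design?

You are treating the switched-on state of a regulated system as normal. That misleads when installing the switch has already moved the outcome towards the switched-off state, leaving only part of the change to measure. It can happen when a gene's only copy is given a replacement promoter: the cells may be partial mutants before any repressor is added, even with normal growth and transcript.

In your cells, though, nothing was installed. PHO5 keeps its own promoter and its usual copy number, so your low-phosphate culture is the wild type in that medium. There is no construction defect to hide.

Use the five pairs, starting each from a separate colony. Calculate the high-to-low phosphate activity ratio for each day, and report the geometric mean with its confidence interval.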